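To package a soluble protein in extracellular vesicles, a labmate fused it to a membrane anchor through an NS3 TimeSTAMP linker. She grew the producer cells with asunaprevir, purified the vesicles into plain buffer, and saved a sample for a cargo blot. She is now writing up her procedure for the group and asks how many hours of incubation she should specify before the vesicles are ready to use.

Free cargo ends up in vesicles during production, apparently because the linker cuts slowly enough for sorting to happen first. Asunaprevir blocks that cutting, and washing or warming the isolated vesicles does not restore it. Her procedure should therefore specify drug-free cultures, harvest at roughly 48 hours, and no incubation. She should remake this batch, considering a DnaB mini-intein linker for a higher yield. Evidence beyond Cre is lacking, so she should compare free cargo per particle in both batches, before and after a day at 37 °C.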